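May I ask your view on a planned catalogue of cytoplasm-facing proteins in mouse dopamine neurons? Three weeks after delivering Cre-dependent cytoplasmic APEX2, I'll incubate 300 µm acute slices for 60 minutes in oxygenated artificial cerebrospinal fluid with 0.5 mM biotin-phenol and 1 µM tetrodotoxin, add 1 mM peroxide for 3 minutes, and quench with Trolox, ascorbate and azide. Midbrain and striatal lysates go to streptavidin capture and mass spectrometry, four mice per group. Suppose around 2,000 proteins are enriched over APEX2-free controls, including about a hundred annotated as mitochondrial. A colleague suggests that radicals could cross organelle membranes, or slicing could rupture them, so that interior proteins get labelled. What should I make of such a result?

Your colleague's first route is chemically unlikely. Biotin-phenoxyl radicals last roughly a millisecond or less and cross lipid bilayers very poorly, so cytoplasmic APEX2 has little access to the mitochondrial matrix or the lumen of other sealed organelles.

Slicing does cause damage, but mainly within a few tens of micrometres of each cut face. To be labelled, an exposed protein also needs active APEX2 nearby, and cells torn open will lose much of that soluble enzyme during the hour of incubation. Most labelling should therefore come from intact cells and resealed axons.

The numbers do not call for either explanation. A hundred proteins is 5% of your list and roughly a tenth of the known mitochondrial proteome. That annotation includes outer-membrane proteins facing the cytosol, proteins with two locations, and nuclear-encoded precursors awaiting import. A few intermembrane-space proteins may also be reached through porins. Widespread rupture would instead make abundant matrix enzymes and respiratory-chain subunits prominent among the enriched hits. Sorting the hundred by subcompartment when you annotate the list will show this distinction, and I would expect entries such as TOMM20, VDACs, mitofusins and Miro.

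I would accept the result as a credible catalogue of cytoplasm-accessible proteins in dopamine neurons. About a hundred mitochondrial annotations is what you would expect from correctly working cytoplasmic labelling, so keep them and go ahead with the protocol as planned.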